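Can a treatment change the gauge itself? After spinal injury, mice lacking alpha-synuclein can walk worse than controls despite keeping more nerve fibres. Weak dopamine drive to the surviving circuits is probably responsible, so walking scores conceal the tissue protection.

In liquid crystal Raman microscopy, applying a field reorients molecules but also shifts the focus, exaggerating differences between depths. Dividing by an orientation-insensitive band corrects this. In both cases, by different mechanisms, the intervention disturbs a step between process and reading.

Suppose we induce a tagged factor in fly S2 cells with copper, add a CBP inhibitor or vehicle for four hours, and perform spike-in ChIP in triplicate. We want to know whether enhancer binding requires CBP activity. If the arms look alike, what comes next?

Our intervening step, corresponding to dopamine drive or focus, is transgene expression. Additional protein could disguise weaker binding as independence from CBP. Brief CBP/p300 degradation can raise doxycycline-induced expression in a thymic epithelial line, but any effect here needs testing. Spike-ins won't correct it, and Raman-style division is unreliable because binding can saturate.

1. Quantify nuclear tagged protein in both arms by immunoblot, following the ChIP schedule.
2. If levels differ, titrate copper separately until they match.
3. Repeat ChIP at those doses, verifying abundance and inhibition in the same batch.
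4. Only if occupancy persists, call CBP activity largely dispensable over those four hours.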